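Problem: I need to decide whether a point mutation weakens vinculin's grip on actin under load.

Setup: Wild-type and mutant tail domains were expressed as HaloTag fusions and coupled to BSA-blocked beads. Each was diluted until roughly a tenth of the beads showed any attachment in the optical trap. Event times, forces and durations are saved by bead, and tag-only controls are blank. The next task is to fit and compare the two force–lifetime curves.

Each recorded attachment ends when either the actin bond or the protein's hold on the bead fails. Covalently anchored molecules remain to bind again. Others probably just adsorb to the BSA, bind once and get pulled off. Tag-only controls cannot expose them, because the tag does not bind actin.

Such beads inflate the active fraction and may add falsely short events. They barely affect a pool dominated by long records, but can distort your comparison if either variant yields few events per bead. Do the following for both variants before fitting.

1. Make mock beads lacking only the HaloTag ligand. Block, incubate with the full fusion, wash and assay them identically. Run protein-free beads too.

2. Require at least two separate loaded events for activity. If mocks qualify, wash harder or raise the cutoff. List one-event beads separately, retain them in the denominator and drop their lifetimes.

3. Measure each variant's event rate k on repeating beads. Choose a search time T that makes the miss probability, exp(−kT)(1 + kT), small. T = 6/k keeps it under 2%. Confirm filament contact throughout.

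4. Adjust the dilution to an active fraction f near 0.1. With λ = −ln(1 − f), the multiply occupied share is 1 − λexp(−λ)/f, about 5%. Recompute with one-event beads included as a conservative check.

5. Gather tens of events per bead, and fit only repeaters that always let go in one step. Multistep beads remain active. Compare their share with the prediction, since it can reach 30%.

Compare the curves once mocks almost never qualify, activity rises with concentration and lifetimes agree among beads of each variant.

This rule rests on qualitative controls with one actin-binding protein, so rely on your own mocks. It does not establish that either variant is monomeric, and it is unsuitable if pulling irreversibly alters the protein or rebinding is too slow to see.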